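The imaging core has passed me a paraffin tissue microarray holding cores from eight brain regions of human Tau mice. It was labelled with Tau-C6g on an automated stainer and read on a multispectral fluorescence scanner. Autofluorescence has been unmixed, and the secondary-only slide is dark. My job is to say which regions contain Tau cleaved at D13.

A better scanner cannot tell me what the antibody bound. Tau-C6g lights up paraffin-embedded mouse brain even without its epitope, and neither unmixing nor omitting the primary tests for that. I will call this immunoreactivity and request frozen pieces of each region for SDS-PAGE and immunoblotting. Recombinant human Tau cut with Caspase-6 will be my positive reference. I need a Tau-C6g band at Tau's size that uncut protein and knockout brain do not give. Regions without one stay unresolved, as brain Tau can be cleaved yet escape detection.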